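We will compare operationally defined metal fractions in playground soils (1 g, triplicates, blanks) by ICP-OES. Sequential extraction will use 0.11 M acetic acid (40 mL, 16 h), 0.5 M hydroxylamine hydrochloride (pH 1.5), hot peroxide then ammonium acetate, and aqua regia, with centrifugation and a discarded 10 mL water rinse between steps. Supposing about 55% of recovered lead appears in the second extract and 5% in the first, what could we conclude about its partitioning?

Your scheme is essentially the modified BCR sequence, so the main question is whether handling could create a contrast as large as 55% against 5%. Carry-over is a poor candidate. Roughly a millilitre retained from 40 mL holds only a few percent of an already small first fraction, and the rinse removes most of that. Discarded rinses and lost fines might cost a few percent of the total, whereas overturning this pattern would require losing or misplacing tens of percent. Comparing the summed fractions with a separate aqua regia digest would show any loss that large.

The reagents are also imperfectly selective. Some lead released by acetic acid can readsorb, and a strongly calcareous soil can neutralise enough acid to defer some lead to step two. The final pH of the first extract will flag the latter. Hydroxylamine at pH 1.5 can also dissolve some lead that isn't oxide-bound. These effects limit mineral assignments, but your fractions are defined by what each reagent extracts, and this pattern is chemically sensible given lead's strong affinity for iron and manganese oxides.

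You could conclude that the reducible fraction is the largest pool, holding about 55% of recovered lead, with only 5% exchangeable or weak-acid-soluble and about 40% in the oxidisable and residual fractions together. That is consistent with substantial oxide association, little ready release under mildly acidic conditions, and potential release under reducing or strongly acidic ones. The 5% shouldn't be read as the share available to a child swallowing soil, since stomach acid is much stronger than your first extractant.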